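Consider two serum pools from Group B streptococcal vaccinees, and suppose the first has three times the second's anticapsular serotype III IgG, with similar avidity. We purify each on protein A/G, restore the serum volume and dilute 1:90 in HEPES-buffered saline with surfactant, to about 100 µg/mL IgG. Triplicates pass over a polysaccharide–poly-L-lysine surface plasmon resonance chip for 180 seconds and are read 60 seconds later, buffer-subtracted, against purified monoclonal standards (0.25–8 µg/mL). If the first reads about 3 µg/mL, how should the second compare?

The main difference between your samples and standards is that about 97% of the first pool's IgG, and more of the second's, is irrelevant antibody. If it stuck to the chip, buffer subtraction would not remove that signal, and a shared background would compress the ratio. For the second pool to read 1.5 instead of 1 µg/mL, though, background would have to equal 0.75 µg/mL of specific antibody, a quarter of the first pool's reading. That is unlikely with purified IgG at only 100 µg/mL in saline and surfactant. Purification removes most sticky serum components, and reading 60 seconds after injection eliminates the bulk refractive signal and lets weakly held protein wash away. Obstructing specific binding would require substantial surface coverage, which is less likely still. Nonimmune IgG at the same concentration would show any small offset.

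Surface saturation could also compress the raw responses, but 3 µg/mL is only about 20 nM, and both expected readings lie well inside your standard curve, which accounts for moderate curvature. The monoclonal may bind differently from vaccinee antibody, but with similar avidity in the two pools, that should affect their absolute values much more than their ratio.

You should expect the second pool to read about 1 µg/mL, roughly one third of the first. After correcting for the 1:90 dilution, that gives about 90 versus 270 µg/mL of monoclonal-equivalent IgG in serum.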